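Thin carbon coatings are used to measure how ionic liquids wet carbon. At large doses, however, the liquid can peel the coating back, and the droplets then report on the support beneath, however perfect the coating was beforehand.

Printed islands of gene-delivery vector are meant to give each patch of cells one construct. Early rinsing appears to mix them, possibly by washing vector or cells sideways. Both methods depend on a deposit that liquid may shift.

**Exercise**

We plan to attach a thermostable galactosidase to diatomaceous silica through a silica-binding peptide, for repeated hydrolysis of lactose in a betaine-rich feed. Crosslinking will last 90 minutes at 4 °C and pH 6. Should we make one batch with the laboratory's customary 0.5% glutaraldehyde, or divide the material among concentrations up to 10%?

**Solution**

A reversibly bound layer will face fresh liquid repeatedly, and such layers can thin unnoticed. The enzyme corresponds to the carbon or vector, and the feed to the liquid that shifts it. Leaching would make a durable enzyme look short-lived.

Divide the material, because the feed cannot be avoided and the attachment must be strengthened. On zeolite, short, cold crosslinking can require about 10%, making too little the greater danger. This support may differ, so try 0%, 0.5%, 3% and 10%. Challenge each with 1 M betaine, pH 6, three times for five minutes, and assay eluates and solids. Adopt the lowest concentration that stops elution while preserving activity.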